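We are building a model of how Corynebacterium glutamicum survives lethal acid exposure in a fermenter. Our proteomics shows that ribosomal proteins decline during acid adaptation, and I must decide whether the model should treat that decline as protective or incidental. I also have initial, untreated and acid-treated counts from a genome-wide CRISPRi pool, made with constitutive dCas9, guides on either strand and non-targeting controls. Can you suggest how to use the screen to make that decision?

Your dCas9 is constitutive, so the strong coding-strand guides against ribosomal genes were probably depleted before any acid was added. A standard gene table could therefore make translation look irrelevant. Your answer lies in the template-strand guides, whose mild repression gives viable partial loss-of-function alleles of these unusually dosage-sensitive genes.

Confirm the dropout in the untreated counts, then score the template-strand guides on their own as log2(acid/untreated), using frequencies. Plot them by functional class and compare the ribosomal set with non-targeting guides by a Mann-Whitney test. Keep template-strand guides out of the null. A modestly negative log2(untreated/initial) relative to controls would support real knockdown.

I would expect a shared upward shift, favoring a protective role. That expectation rests on antibiotics in one other species, and a flat result would leave your question open because repression might be too weak.

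Do not fit the model directly to enrichment, which unequal doublings can inflate. Titrate a few inducible ribosomal knockdowns to about 50–90% of control fitness without acid, and estimate protection from absolute colony counts.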